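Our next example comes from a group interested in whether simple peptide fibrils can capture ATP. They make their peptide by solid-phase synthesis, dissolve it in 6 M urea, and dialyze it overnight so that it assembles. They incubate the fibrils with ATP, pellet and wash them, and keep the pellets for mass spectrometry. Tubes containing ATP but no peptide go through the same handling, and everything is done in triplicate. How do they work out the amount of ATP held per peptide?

They subtract the peptide-free tube and divide by the amount of peptide. Let us see why that is enough.

When a protein is made in cells, it can pick up ATP and ADP there, and some may remain even after urea and long dialysis. A tube without protein cannot reveal that, so you would have to extract protein that had never been given ATP and subtract its content. But this peptide came off a synthesizer. It had no host, and the first ATP it met was the ATP they added. There is no inherited nucleotide to correct for.

So we proceed in the ordinary way. First, resuspend each washed pellet and measure how much peptide you recovered, because washing loses material. Second, extract with 80% methanol containing isotope-labeled internal standards, and treat the peptide-free tubes identically. Those tubes tell you how much ATP simply lingered through the washes.

Third, calibrate in a matrix known to contain no nucleotide, and inject solvent blanks to check that one run does not contaminate the next. If you also want to measure ADP, make sure the column separates it from ATP, since some ATP breaks into ADP in the ion source.

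Fourth, convert the signals to moles. Occupancy equals ATP in the fibril sample minus ATP in the peptide-free tube, all divided by moles of recovered peptide. Do that for each replicate, and claim binding only if the result exceeds the uncertainty among them.

Finally, call your answer a lower bound, because some ATP may let go during washing. If it lets go rapidly, pelleting and washing is the wrong tool, and you need an equilibrium measurement. Otherwise, this group can go ahead with the tubes it already has.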